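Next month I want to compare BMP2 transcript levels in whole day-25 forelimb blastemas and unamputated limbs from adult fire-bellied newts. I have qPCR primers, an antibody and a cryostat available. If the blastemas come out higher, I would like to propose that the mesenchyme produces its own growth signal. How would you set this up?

Blastema RNA includes RNA from nucleated red cells, which crowd its vessels in adult newts and carry growth factor transcripts and BMP2 protein. That they explain any BMP2 enrichment is not established, and different labs get different results, so look in your own material.

Run whole blood and, if it is positive, purified erythrocytes. Above all, stain day-25 sections, picking out red cells and vessel walls. Because BMP2 is secreted, try comparing its transcript in globin-positive and neighboring cells in situ. Meanwhile, claim only a tissue-level increase to which erythrocytes may contribute.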